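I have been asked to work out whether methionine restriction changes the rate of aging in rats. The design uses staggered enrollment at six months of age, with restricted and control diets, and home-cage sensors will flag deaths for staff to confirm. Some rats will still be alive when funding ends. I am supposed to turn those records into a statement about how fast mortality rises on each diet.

My instinct is to fit Gompertz lines and call a flatter one slower aging. But in diverse female mice, caloric restriction can roughly halve hazard in two differently kept cohorts while steepening the slope and lowering the baseline in one and changing neither significantly in the other. That gives me a reason to check in rats, and precise death times won't supply replication.

I'll start with Kaplan–Meier curves and a Cox ratio, censoring rats alive at closure. Next I'll try fitting ln h = a + bt from diet onset, plotted against binned log hazards. I'll delay entry past the first 5–10% of deaths and, separately, censor at 90–95% mortality if we get that far. If the fit is bad or my reading shifts, I'll use curves and age-specific ratios. If not, both parameters go in with intervals, describing only this colony.

To classify the diet, I need the split to reappear in independent rats started at six months, judged by comparing effect estimates directly. Any label would cover just those conditions. I'll promise a survival estimate now and request a separate cohort for the aging question.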